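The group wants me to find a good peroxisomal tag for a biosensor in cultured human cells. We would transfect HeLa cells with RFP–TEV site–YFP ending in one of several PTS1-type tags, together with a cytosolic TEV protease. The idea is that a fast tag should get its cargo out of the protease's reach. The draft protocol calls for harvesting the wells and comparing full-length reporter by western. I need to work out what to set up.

I don't want the decision to rest on that western. In glucose-grown baker's yeast, this design gives matching bands for PTS1 and ePTS1, even though high-protease images show ePTS1 concentrating RFP in peroxisomes around ten times better. The protease may be carried in and continue cutting, or the blot may be too insensitive. Neither the effect nor the remedy is established for HeLa cells, but RFP location is the sensible first readout, provided I check the result independently.

My steps will be these.

1. I'll use CFP-fused protease at low, medium and high expression, plus wells with none. Transfection varies from cell to cell, so the CFP signal will let me match protease levels between tags.
2. I'll give all wells the same expression time and image them live on the confocal. A spectrally separate peroxisomal marker will help me outline organelles that hold little RFP.
3. For each cell, I'll divide mean RFP brightness in peroxisomes by mean RFP brightness in the cytosol. This ratio, B, is the main measurement.
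4. I'll compare B only among cells with similar protease levels, looking at the high group first because that is where the yeast tags separate. Puncta in the no-protease wells will show that a tag targets correctly, but they won't tell me that it is fast.
5. I'll estimate v, the peroxisomal share of cell volume, from my own stacks, since the yeast value of 0.0085 needn't apply. Then f = Bv/(Bv + 1 − v) gives a rough fraction imported before cleavage. The order is unaffected by v as long as it is the same for all tags.
6. I'll test the order without protease, by following peroxisomal accumulation after a short pulse of reporter expression.

One western will confirm that TEV cuts in these cells. The biosensor gets the tag with the highest B that also holds up in the pulse test.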